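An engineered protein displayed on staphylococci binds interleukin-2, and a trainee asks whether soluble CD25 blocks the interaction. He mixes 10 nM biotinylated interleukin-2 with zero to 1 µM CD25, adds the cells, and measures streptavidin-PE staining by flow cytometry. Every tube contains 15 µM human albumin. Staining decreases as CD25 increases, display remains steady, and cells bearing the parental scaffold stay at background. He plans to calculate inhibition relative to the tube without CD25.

**When can albumin make the starting tube a misleading baseline?**

When albumin is raised to hundreds of micromolar, it can increase the staining of target binders without affecting negative controls. The evidence is limited, but such a titration calls for an unrelated binder of the same target at every point to measure any drift.

**Does that concern apply to these tubes?**

No. Albumin is low and identical throughout, and only CD25 varies, reaching just 1 µM. There is no albumin gradient to tilt the baseline. The tube without CD25 is the right comparison, and he needs no additional reference curve or albumin correction.

**How should he finish the analysis?**

He should proceed as planned. He subtracts the parental background and divides by display level to obtain S, then calculates percent inhibition = 100 × [1 − S(with CD25)/S(without CD25)]. He plots replicates against log CD25 concentration and fits an IC50 if the range defines the curve. The decline supports reporting that CD25 inhibits binding under these conditions, although it does not by itself prove that the two proteins contact the same residues.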